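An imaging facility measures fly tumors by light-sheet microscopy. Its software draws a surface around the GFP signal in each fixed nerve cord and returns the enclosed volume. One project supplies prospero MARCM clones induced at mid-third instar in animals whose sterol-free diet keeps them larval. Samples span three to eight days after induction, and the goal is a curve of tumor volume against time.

Start with what the software detects. For N tumor neuroblasts, of which a fraction f are green with mean volume v, the reported neuroblast volume is approximately

V = N × f × v.

A falling curve can therefore reflect fewer cells, less labelling or smaller cells. In these animals, f is expected to drop. Over about a week, late-induced prospero neuroblasts settle into apparent quiescence, and many become GFP-negative while staying Miranda-positive. Even perfect optics would then record false regression.

It follows that N must be measured separately. Add Miranda and DNA stains, and search the entire cord, since a GFP surface would exclude the very cells being sought. Count nuclei in every connected mass of excess Miranda-positive cells, including wholly dark masses. Remove normal neuroblasts by their solitary positions in controls of equal age and diet, because they too shrink with age.

Plot N, together with f = green members/N, for each day. Steady N with declining f indicates reporter loss. Declining N warrants tests for death and differentiation.

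Connectedness has not been proven to identify clones, so benchmark it against young, fully labelled samples and uninduced cords.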